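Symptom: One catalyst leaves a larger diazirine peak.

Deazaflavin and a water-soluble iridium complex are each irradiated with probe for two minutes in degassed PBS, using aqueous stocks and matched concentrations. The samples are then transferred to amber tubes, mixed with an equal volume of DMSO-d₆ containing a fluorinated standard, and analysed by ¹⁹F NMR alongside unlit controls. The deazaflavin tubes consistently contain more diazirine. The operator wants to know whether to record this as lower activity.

A larger residual peak arises when less diazirine is activated while the lamp is on. With deazaflavin, that can be a solvent artefact if irradiation takes place in a DMSO-rich mixture, where the excited catalyst produces dimethyl sulfone and decomposes more rapidly. Here, the DMSO enters only after irradiation, and the tubes are protected from blue light. The photochemistry took place entirely in buffer, so the NMR solvent cannot have held it back.

Process the data normally.

1. Integrate the diazirine and standard signals using the same limits for every spectrum.
2. Express diazirine relative to standard, calling the ratio R for an exposed sample and R₀ for its unlit control.
3. Report 100 × (1 − R/R₀) as percentage conversion, together with the variation among repeats.

Record deazaflavin as giving lower conversion at two minutes in PBS under this lamp. The sample preparation needs no change. If the result will guide a labelling experiment, follow it with the routine check on protein in aerated buffer.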